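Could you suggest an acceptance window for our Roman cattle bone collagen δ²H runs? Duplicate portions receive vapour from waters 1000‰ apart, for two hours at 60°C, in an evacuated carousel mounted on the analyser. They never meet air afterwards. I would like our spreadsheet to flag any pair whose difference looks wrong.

Centre the window near 60‰, treating roughly 45–105‰ as plausible. Online equilibration like yours exchanges only about 6% of collagen hydrogen. Do not start from the published 17–25%, even halved, because those figures mostly reflect offline handling and possibly re-adsorbed moisture. You would flag good pairs.

Have the spreadsheet calculate each exchangeable fraction as the pair's difference divided by 1000α, using a stated fractionation factor α. Near zero, check vapour delivery. Well above 11%, check for moisture or contamination. Laboratories do not all agree, so test this window on runs whose standards pass.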